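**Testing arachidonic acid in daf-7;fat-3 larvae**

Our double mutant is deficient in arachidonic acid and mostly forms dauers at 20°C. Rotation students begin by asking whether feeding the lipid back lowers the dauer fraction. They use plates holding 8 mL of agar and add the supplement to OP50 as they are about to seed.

1. Use methyl arachidonate. In freshly mixed food, the free acid can miss a rescue that the ester reveals, and the sodium salt may do likewise.
2. Mix 4 µL of 100 mM ethanolic stock into each plate's bacteria and seed at once. This gives 50 µM over the agar. Match the ethanol in controls.
3. Never rule out the lipid because the free acid failed. Repeat with the ester and check uptake in washed worms.
4. If you change the dose or strain, compare both forms, because the supporting evidence is limited.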